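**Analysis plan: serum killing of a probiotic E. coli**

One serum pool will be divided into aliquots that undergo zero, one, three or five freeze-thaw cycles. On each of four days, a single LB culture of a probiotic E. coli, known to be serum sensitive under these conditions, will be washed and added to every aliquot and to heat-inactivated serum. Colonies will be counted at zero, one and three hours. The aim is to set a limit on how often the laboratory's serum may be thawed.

**Design considerations.** Growth medium becomes a problem when killing of LB-grown bacteria is used to predict the fate of cells leaving the gut, because minimal-medium or gut-derived cells may survive far better. Here the question concerns the serum. The bacteria serve only as an indicator of its activity, and every aliquot receives the same culture. Standard LB preparation is therefore appropriate, and no minimal-medium or fecal arm is needed.

**Outcome.** We will calculate F = CFU(t)/CFU(0) for each tube. Complement activity will be expressed as log₁₀(F in inactivated serum/F in the test aliquot), with one hour as the primary time point. Counts below the detection limit will be reported as bounds.

**Comparison.** Within each day, we will subtract the activity of the zero-cycle aliquot from that of each other aliquot. We will report mean differences with confidence intervals, treating days as replicates.

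**Decision.** We will allow the largest number of cycles whose interval excludes a loss greater than a margin fixed before data collection. The conclusion will apply to serum handling in this assay.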